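A cell biologist would naturally assume that untreated cells are resting. Yet medium containing human platelet lysate can itself switch on interferon signalling in glioblastoma cells, through an unknown ingredient. A test compound then probably looks feebler than it is.

Mosquito researchers face something similar. Germ-free larvae given a heavy dose of bacteria can develop equally well whether or not those bacteria have a useful metabolic pathway, probably because the inoculum arrives carrying ready-made nutrients. In both cases, the comparison group seems to have received already what the experiment meant to supply.

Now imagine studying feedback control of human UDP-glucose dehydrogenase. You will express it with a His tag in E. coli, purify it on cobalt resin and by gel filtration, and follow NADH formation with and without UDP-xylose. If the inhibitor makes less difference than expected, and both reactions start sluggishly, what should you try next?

More inhibitor is tempting, but the control enzyme has a history inside a cell, and cells can provide their own version of an additive. The host corresponds to the lysate or the inoculum. Here the stowaway is known: UDP-4-keto-xylose, a UDP-xylose mimic, occupies about three-quarters of the subunits. It produces a lag that looks intrinsic, raises apparent Km values and makes added inhibitor seem less important.

Changing the surrounding liquid won't suffice, since this compound survives salt washes, dialysis and gel filtration. Repeat the purification, washing the column-bound enzyme with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Elute and dialyse. Confirm that a boiled, centrifuged aliquot leaves essentially no nucleotide absorbance at 262 nm, then repeat the comparison.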